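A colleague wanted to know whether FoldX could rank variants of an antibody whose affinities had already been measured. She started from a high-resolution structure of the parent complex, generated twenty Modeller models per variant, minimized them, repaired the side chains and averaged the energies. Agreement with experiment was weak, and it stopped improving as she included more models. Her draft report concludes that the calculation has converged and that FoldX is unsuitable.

Every structure came from one builder. Averaging converges with shared errors intact, and minimization and repair need not remove them, so her verdict applies only to FoldX on Modeller models. She should make twenty Rosetta models per variant, parent included, keeping the template and minimization unchanged. She should then correlate each ensemble's mean scores with RT ln Kd and confirm the better pairing on held-out variants. The correlation could as much as double. Support for that is narrow, but the rebuild will show whether it holds here, and the rejection should wait.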